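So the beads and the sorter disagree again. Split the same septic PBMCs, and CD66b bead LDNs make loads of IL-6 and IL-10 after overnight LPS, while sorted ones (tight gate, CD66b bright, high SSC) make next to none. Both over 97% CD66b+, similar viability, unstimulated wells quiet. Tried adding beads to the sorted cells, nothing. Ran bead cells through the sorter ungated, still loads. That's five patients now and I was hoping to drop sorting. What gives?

Most likely the bead fraction contains CD66b-low monocytic cells that your tight gate excludes, and they are making the cytokines. Your controls argue against both bead stimulation and sorter damage, which leaves the cells you select. Human neutrophils make little IL-6 after LPS and little or no IL-10, so I would believe the sorted result.

Being 97% CD66b-positive does not exclude this. In sepsis, the beads can capture CD66b-low, CD14-positive monocytic cells along with the CD66b-bright granulocytes, and both count as pure. Their share is hard to predict, so you need to measure it. Monocytes can also travel attached to neutrophils, and even 1 to 3% ordinary monocytes can produce plenty overnight. A less likely source is immature granulocytes with lower side scatter that also miss your gate.

Look at your existing files for cells with dimmer CD66b and lower side scatter outside that gate. With the next patient, Fc block the bead fraction and stain for CD66b, CD15, CD14, CCR2 and viability, with a CD66b fluorescence-minus-one control. Plot CD66b against CD14, since CD15 can separate these cells poorly in sepsis. Sort the fraction into your usual tight gate, CD14-bright cells and everything else, noting whether the CD14-bright events are CD66b-low singlets or doublets. Stimulate each alongside the unsorted fraction, and add the CD14-bright cells back to the neutrophils at their original proportion. If that restores the cytokines, you have your source, and a cytospin will show what the cells are. If numbers are short, intracellular IL-6 staining after five to six hours of LPS with brefeldin A is quicker. Don't rely on HLA-DR to find the monocytes, because it is often low in sepsis.

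You may still be able to drop sorting. Deplete with CD14 beads before CD66b selection, using buffer with 2 mM EDTA to limit conjugates, and check recovery because activated LDNs can carry some CD14. Compare this with sorting in about three patients, aiming for no more than about 0.1% monocytes and matching cytokine output, and keep CD14 in every purity check. If the signal persists, keep the sorter for cytokine and RNA work, and use beads for flow assays where you can gate monocytes out. For now, don't attribute those five patients' IL-6 and IL-10 to LDNs.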